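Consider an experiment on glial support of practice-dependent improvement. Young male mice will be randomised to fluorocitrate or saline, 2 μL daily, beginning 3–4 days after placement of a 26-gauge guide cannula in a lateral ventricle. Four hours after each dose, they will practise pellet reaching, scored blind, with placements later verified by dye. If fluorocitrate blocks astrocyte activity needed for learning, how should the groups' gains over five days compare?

I'll start with the cannula, which tears a track through cortex and leaves inflammation that will still be present at 3–4 days. To hide a drug effect, that injury would have to stop the saline mice learning too. A narrow, unilateral track is unlikely to do so, particularly if it avoids the forelimb area controlling the reaching paw. Both groups also share the surgery, restraint and 2 μL infusion, which is tolerable if given slowly, and the dye arrives only after training.

Next I wonder what else is in the syringe. Fluorocitrate is commonly supplied as a barium salt and dissolved in acid, and barium blocks astrocytic potassium channels, while citrate analogues can bind calcium. The usual sulfate precipitation and neutralisation, however, leave little barium or acid. The injection is then diluted roughly fifteen- to twentyfold in cerebrospinal fluid, which turns over substantially within four hours. With proper preparation, I wouldn't expect these side effects to drive behaviour.

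Then there is the drug itself. It inhibits aconitase preferentially in glia, but that also reduces glutamine supply to neurons, and excessive doses injure neurons or provoke seizures. No dose is given, so I can't assume that the margin is wide. At a low, glia-selective dose, though, four hours falls within the expected period of inhibition, with substantial recovery by the next day. Toxicity large enough to mimic poor learning should show up as fewer attempts, weight loss or poor reaching from the first session.

If the hypothesis is right, I expect both groups to start at similar success rates, with saline mice improving over the five days and fluorocitrate mice gaining clearly less, perhaps little at all. Provided that attempts and general movement are comparable, that would support a role for glial metabolism in learning, without localising it to motor cortex or to a particular astrocytic signal.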